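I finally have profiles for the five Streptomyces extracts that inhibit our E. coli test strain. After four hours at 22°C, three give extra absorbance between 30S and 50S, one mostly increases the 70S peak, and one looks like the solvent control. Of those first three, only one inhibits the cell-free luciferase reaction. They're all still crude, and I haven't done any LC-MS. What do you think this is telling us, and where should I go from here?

The two extracts that give extra material between 30S and 50S but spare luciferase are your best leads, but they could just be damaging cells. In cold E. coli, about one doubling in the wall inhibitor vancomycin can give a particle near 40S, where 50S precursors also run, possibly through lysis. Other wall inhibitors may not, but Streptomyces makes many, so check.

The third probably contains a translation inhibitor that disrupts assembly indirectly, though adding it after the reaction finishes will check for inhibition of luciferase itself. The 70S increase could reflect stalling or polysome runoff, and the unchanged profile suggests another target.

I'd do LC-MS/MS on all five now, with a medium blank, and search GNPS and the Natural Products Atlas, since rediscovery is common with Streptomyces. Also run the three extracts on gradients without lysate to exclude their own absorbance.

Next, repeat those three at doses giving about 50% growth inhibition, sampling at 15 minutes, one hour and four hours alongside solvent, chloramphenicol and vancomycin controls. Suspect damage if the peak appears only late or as turbidity falls. Check RNA from the extra region. Intact 23S with immature ends supports a 50S precursor, especially if labeled material chases into mature particles after washout, whereas fragmented rRNA suggests breakdown. Retest the two leads in the cell-free assay at higher concentrations, since cells can accumulate an inhibitor too dilute to register there.

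Then fractionate the leads that hold up on C18, following growth inhibition and running gradients only on active fractions. Keep some crude extract for comparison, and prioritize any fraction that changes the profile early while still sparing translation.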